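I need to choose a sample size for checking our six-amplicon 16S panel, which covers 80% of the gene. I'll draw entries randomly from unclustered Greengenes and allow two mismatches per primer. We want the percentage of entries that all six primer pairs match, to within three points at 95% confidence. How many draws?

Partial sequences and a crowded database make me wonder about losing draws. Entries that differ only in unread positions become indistinguishable, which is why six such amplicons uniquely identify only about 40% of Greengenes, and V4 just 21%. If I needed unique entries, I'd have to discard most of my sample.

But I'm scoring whether primers match. Each entry gives a yes or no from its own sequence, whether or not another entry yields identical amplicons. Plenty will, and every draw still counts.

The ordinary calculation for a proportion therefore applies. Taking the worst case of 50%, 1.96² × 0.25 / 0.03² comes to just under 1,070. I'll draw 1,100 and score them all.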